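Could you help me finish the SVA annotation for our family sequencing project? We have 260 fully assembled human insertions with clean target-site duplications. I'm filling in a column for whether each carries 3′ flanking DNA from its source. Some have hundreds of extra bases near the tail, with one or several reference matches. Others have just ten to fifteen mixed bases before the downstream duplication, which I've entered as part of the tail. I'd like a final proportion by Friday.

Those ten to fifteen mixed bases are about the size of a target-site duplication (TSD). They may be the parent element's TSD, carried along as a tiny transduction. Such events go down to about 9 bp, and filing them under tail sequence lowers your proportion.

Restore them first, ignoring tails with merely scattered substitutions. Find plausible parents through subfamily and shared variants, then align each full insertion against those elements with their surrounding DNA. Score a positive when the mixed bases reproduce the sequence just beyond the parent's tail, from its TSD onward. Enter “unresolved” when nothing fits.

Next, examine the long segments with several matches, which a uniqueness filter would wrongly drop. A match trailed by poly(A), or bracketed with an SVA by one TSD pair, is probably another transduced copy. Choose the locus without those features, checking chimpanzee for support. A clear origin counts even without an SVA beside it.

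Before Friday, test unrelated SVA flanks for accidental short matches, as the error rate isn't established. Present the proportion with short events and without.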